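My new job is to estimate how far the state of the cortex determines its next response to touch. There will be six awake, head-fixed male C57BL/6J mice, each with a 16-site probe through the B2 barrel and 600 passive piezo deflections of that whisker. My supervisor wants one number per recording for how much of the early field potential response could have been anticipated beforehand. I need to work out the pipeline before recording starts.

My first instinct is to use prestimulus voltage and the ratio of 1–5 Hz to 1–50 Hz power. That beats chance, but the band comes from anesthetized recordings, and in awake mouse barrel cortex it makes responses look less predictable than they are. Tuning the numerator improves held-out variance explained by about half, so that is where my effort belongs.

I only need the field potential from one site near layer 4. Once the band is tuned, combining sites adds nothing, and current source density does worse.

I'll begin by reserving 180 of the 600 trials. Any filtering will be causal, since a response that spreads backward in time would contaminate my predictors.

For the target, I'll cut out the first 25 ms of each response and subtract its onset voltage. I'll describe these waveforms with two principal components and sort each component's weights into quintiles, defining both on the 420 training trials.

My first feature is activation, in millivolts. It is the average over the last 10 ms before the stimulus minus the average from −1000 to −200 ms.

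My second comes from the spectrum of the 2 s before the stimulus. I'll divide power between 1 Hz and an upper limit by power at 1–50 Hz, repeating this for limits from 5 to 40 Hz.

For each limit, I'll give both features to a Gaussian-kernel support vector machine, with scale 3 and box constraint 1, and predict each component's quintile mean. Five-fold cross-validation within the training trials will select the limit for that recording. I expect about 27 Hz, though a winner at 40 Hz would be no surprise. Nor will I suspect a bug if most variability goes unexplained, because that is normal here.

Finally, I'll refit with the winning band and hand my supervisor the variance explained on the 180 reserved trials, with the band and a shuffled-label chance score alongside it.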